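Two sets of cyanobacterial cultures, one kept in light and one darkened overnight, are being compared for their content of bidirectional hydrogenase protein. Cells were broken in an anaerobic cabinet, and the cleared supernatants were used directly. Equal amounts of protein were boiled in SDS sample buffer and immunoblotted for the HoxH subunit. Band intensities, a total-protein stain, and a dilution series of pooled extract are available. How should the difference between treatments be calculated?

Most people would divide each band by its lane's total protein and compare the treatments, and that is correct here.

Using supernatant directly becomes a concern when the signal depends on turnover, as in hydrogen-dependent viologen reduction. Activity can then fade despite anoxic handling, which is the reason for desalting and adding 2.5 mM reduced glutathione. These samples were boiled in SDS, however, and the antibody detects the denatured subunit whether or not it was active. Neither step is needed.

Let q be the amount of HoxH per unit protein and L the protein transferred in a lane. Within the linear range, the background-corrected band is B = kqL, and the total stain is T = cL. The constants k and c are shared across the membrane. Dividing gives B/T = (k/c)q, so loading cancels. Dividing again between treatments removes the constants:

Fold change = (B/T in darkness) ÷ (B/T in light).

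Confirm linearity from the dilution series, estimate uncertainty from independent cultures, and report the result as relative HoxH abundance.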